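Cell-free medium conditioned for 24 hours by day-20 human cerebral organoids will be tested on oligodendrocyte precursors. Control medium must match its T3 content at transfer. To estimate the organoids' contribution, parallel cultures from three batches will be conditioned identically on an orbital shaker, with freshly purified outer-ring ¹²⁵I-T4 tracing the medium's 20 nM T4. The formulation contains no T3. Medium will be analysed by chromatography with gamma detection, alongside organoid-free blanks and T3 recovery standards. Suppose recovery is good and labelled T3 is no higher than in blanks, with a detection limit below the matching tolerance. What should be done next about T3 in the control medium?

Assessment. The decision rests on whether an absence of labelled T3 means that too little T3 is present to need matching. Conversion of T4 to T3 removes an outer-ring iodine, so the reaction being traced can also remove the label. The two outer-ring positions are equivalent, however, and tracer molecules ordinarily carry radioiodine at only one. About half of the conversions therefore yield labelled T3, with the rest yielding labelled iodide. Production remains visible, subject to the standard twofold correction when counts are expressed as concentration.

Neural tissue can also inactivate thyroid hormone through inner-ring deiodination, and organoids may retain some of the T3 they make. Either process could conceal substantial synthesis within the tissue. The precursors will receive only cell-free medium, though, so hormone destroyed or retained before transfer has no bearing on the match. Net T3 in the medium at 24 hours is exactly the quantity required.

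Carrier proteins and vessel surfaces bind iodothyronines, which could hide product during processing, but good recovery of the T3 standards argues against that loss. The radiolabel can itself promote decomposition and raise the background, a problem covered by fresh purification and organoid-free blanks. Labelled and unlabelled T4 also exchange on the same binding proteins, so the tracer should fairly represent the 20 nM pool.

Finally, the method would miss T3 from an unlabelled source. The formulation supplies none, and cerebral organoids lack the thyroid machinery to make it from scratch. Hormone already in the tissue could emerge during conditioning, but day-20 organoids occupy little volume relative to their medium, and nothing stated suggests a reservoir large enough to matter. Three identically conditioned batches make the result reasonably representative of the medium to be transferred.

With the detection limit below the matching tolerance, it can be concluded with good confidence that the two media already agree closely enough in T3. No T3 should be added to the control medium, and the oligodendrocyte precursor experiment should go ahead.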